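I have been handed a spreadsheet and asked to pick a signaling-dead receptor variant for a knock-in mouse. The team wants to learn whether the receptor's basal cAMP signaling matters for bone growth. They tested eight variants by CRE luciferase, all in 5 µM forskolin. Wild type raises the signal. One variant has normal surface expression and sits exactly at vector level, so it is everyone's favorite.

What catches my eye is that every column has the same forskolin concentration. If wild type engages both Gs and Gi, a mutation that merely weakens Gs could leave the two balanced. We would then breed a supposedly silent mouse whose receptor still uses both pathways.

Before choosing, I need DNA titrations of wild type and this variant at 0, 5 and 50 µM forskolin, adjusted after calibrating our cells. I will express each as a ratio to vector with the same line, treatment and DNA total. Stimulation without forskolin or suppression at the top concentration would disqualify the candidate.

I also want each pathway removed. If the variant climbs above vector with pertussis toxin at submaximal forskolin, it probably retains Gs. If it suppresses the reporter in Gαs/olf knockout cells, it probably retains Gi. Parental cells and known constitutive receptors will run alongside.

I will recommend it only if everything stays flat with working controls and dissociation BRET agrees. Even then, Gq, G12/13, ligand responses and behavior in bone remain untested.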